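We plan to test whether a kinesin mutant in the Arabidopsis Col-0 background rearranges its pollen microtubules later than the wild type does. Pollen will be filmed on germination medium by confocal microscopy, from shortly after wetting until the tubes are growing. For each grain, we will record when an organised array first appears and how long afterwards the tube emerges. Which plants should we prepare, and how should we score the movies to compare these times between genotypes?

These times are meaningful only if the marker shows microtubules before germination. In Arabidopsis grains in vitro, tagged tubulins give largely diffuse or weak signal where antibodies reveal filaments, even with pollen-expressed isoforms under native promoters in their own mutants. You could therefore score an existing array as absent. LAT52-driven mCherry-EB1 fusions miss microtubules in both grains and tubes. The reasons for these failures are unsettled.

1. **Make LAT52::mCherry-MBD plants.** Place mCherry at the N-terminus of the MAP4 microtubule-binding domain (MBD). This fusion labels Col-0 grains and tubes in a pattern that roughly matches immunostaining, so one marker covers the whole movie.
2. **Check the labelling before crossing, because results differ between labs.** Image two or three lines, alongside any marker already in stock, in grains hydrated for 10 to 30 minutes and tubes grown for 2 hours. Filaments should disappear after 15 minutes in 1.5 μM oryzalin and remain in a DMSO control, which identifies them as microtubules.
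3. **Compare your chosen line with untransformed pollen.** Examine immunostaining, germination, tube growth rate and fertility, so that you don't mistake a marker effect for a phenotype. A moderately fluorescent homozygous line works.
4. **Cross that line into the mutant.** Recover mutant and wild-type siblings homozygous for the marker, so that both carry the same insertion.
5. **Start the clock at hydration.** MBD is diffuse in dry grains, and its earliest signal around the vegetative nucleus and sperm cells is very weak. Neither appearance indicates a defect.
6. **Score the central cage-like meshwork, then tube emergence.** The meshwork forms before germination and provides your landmark. Use identical imaging settings, since sensitivity affects when you first see it.

Unless a stock marker passes step 2 at both stages, time both genotypes with LAT52::mCherry-MBD.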